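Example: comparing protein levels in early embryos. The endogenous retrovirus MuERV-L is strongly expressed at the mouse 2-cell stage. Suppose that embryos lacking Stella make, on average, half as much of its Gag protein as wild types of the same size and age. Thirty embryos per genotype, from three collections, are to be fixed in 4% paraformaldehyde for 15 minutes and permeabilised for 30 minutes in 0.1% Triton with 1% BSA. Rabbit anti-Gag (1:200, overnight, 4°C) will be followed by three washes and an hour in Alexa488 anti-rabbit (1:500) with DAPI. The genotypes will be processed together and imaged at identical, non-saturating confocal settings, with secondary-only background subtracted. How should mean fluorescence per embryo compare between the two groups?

From the embryo's side, the period that matters ends at fixation. MuERV-L expression changes quickly through the 2-cell stage, so a substantial delay in one group could alter its Gag content. Your groups are matched for age and processed together, though, and a few minutes of handling should barely change an accumulated structural protein. Paraformaldehyde then stops synthesis and turnover within minutes and crosslinks Gag in place.

During the Triton step, the membranes open, and the overnight incubation gives antibody ample time to cross such a small specimen. Some Gag is packed into virus-like particles and may remain inaccessible, but that would distort the ratio only if the hidden fraction differed substantially between genotypes. Nothing here suggests that it does.

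The antibody could also bind other proteins, which your secondary-only subtraction would not remove. If that binding contributed 10% of the wild-type signal and was equal in both groups, a true ratio of 0.50 would read as 0.55. It would have to rival the specific signal to push the ratio to 0.75. Gag is abundant at this stage, so that is unlikely with a working antibody. Staining oocytes, which have little Gag, would give you a rough measure of that background.

You should expect the Stella-deficient embryos to show about half the wild-type mean fluorescence, perhaps slightly more because of residual nonspecific staining. Individual embryos may overlap between groups, but with equal sizes and identical, non-saturating imaging, the means should reflect the difference in Gag.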